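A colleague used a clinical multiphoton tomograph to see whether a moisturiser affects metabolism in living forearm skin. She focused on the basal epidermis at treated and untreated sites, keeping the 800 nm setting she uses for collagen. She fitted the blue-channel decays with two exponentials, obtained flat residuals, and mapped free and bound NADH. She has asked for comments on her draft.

These maps cannot yet be read as NADH binding. Basal cells contain abundant keratin, which overlaps NADH in colour and location, and its 1.5 ns lifetime masquerades as the bound form despite flat residuals. She should reimage at 720–750 nm, because contamination worsens rapidly from about 780 nm. Evidence in intact skin is limited, so she should also scan 725–810 nm, looking for a rise toward 1.5 ns that cultured fibroblasts lack, and immunoblot treated and untreated samples for keratin. Even then, her free-to-bound ratios remain apparent values.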